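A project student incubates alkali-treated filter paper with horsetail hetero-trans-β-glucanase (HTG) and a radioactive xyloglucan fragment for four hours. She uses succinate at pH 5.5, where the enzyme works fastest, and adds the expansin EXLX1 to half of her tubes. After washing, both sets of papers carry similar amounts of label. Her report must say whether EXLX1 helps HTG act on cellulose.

Question 1: Can she conclude that it does not help?

No. Enhancement can vanish at HTG's optimum, the only pH she tested.

Question 2: What should she do next?

She should run triplicates with and without EXLX1 at pH 4.5, 5.5, 6.0 and 6.8, then calculate the ratio and difference of blank-corrected rates at each.

Question 3: What pattern should she anticipate?

Stimulation will probably be greatest at 4.5, moderate at 6–6.8 and negligible at 5.5. Supporting evidence is limited, so her own scan must decide.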